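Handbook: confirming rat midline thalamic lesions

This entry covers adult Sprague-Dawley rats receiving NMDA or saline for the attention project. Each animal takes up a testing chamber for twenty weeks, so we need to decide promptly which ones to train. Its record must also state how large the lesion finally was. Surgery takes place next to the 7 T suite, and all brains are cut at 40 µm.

An effective infusion rapidly causes oedema, which T2 imaging shows as brightness. The fluid later clears, leaving a smaller region without neurons but populated by glia.

1. Run a T2-weighted turbo-RARE scan one hour after infusion. Waiting gains nothing, because the bright region is already sharp and shrinks over the following days.
2. Locate the needle tip and calculate bright area totals × slice spacing. Saline gives almost no signal, so a similarly faint NMDA rat has probably failed.
3. Record this as a screening value only. It is about five times the final size on average, with no dependable conversion for individuals.
4. After perfusion, stain with anti-NeuN (1:2000, 18 hours, room temperature). Glial staining makes low-power cresyl violet outlines about half as large, and smaller still at twenty weeks.
5. Trace the neuron-free area, gliosis included, on every fourth section, starting randomly to avoid sampling bias. Multiply the sum by 0.16 mm.
6. Check your first batch's scans, including saline controls, against both stains before adopting a cutoff. Findings from other groups are mixed, so these patterns may not transfer.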